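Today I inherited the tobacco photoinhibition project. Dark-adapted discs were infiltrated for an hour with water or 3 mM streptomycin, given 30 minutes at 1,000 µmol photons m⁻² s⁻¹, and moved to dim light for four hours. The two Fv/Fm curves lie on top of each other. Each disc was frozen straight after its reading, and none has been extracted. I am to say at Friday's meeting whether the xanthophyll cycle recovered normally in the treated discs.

A quick yes would probably understate how much zeaxanthin those discs kept. Streptomycin can slow epoxidation after stress too mild to separate the Fv/Fm curves. I can't lean on the epoxidase being nuclear-encoded either, because the drug seems to act indirectly, possibly through stalled photosystem II repair.

So the answer has to come from the freezer. I'll run HPLC on both treatments, taking discs from before the light, the end of the light, and every recovery time through four hours. From violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z), I'll get the de-epoxidation state, DEPS = 100 × (Z + 0.5A)/(V + A + Z).

First I'll check that the peaks agree. If they do, and the treated discs come down more slowly, that points to reduced epoxidation. The gap may be only about ten percentage points, so I'll use the scatter in my first extracts to decide how many replicates I need.

Evidence for this effect is limited, and the repair link is a hypothesis. Until our own pigments are measured, all I can say on Friday is that Fv/Fm recovered alike.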